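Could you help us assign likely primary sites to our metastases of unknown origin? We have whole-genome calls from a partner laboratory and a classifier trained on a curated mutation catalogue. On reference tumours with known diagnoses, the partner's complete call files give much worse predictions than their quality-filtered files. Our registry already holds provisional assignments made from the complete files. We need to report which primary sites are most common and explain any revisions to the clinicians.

False calls often recur in one sequence context across patients, so a single artefact can cause most of a classifier's lost accuracy. It may also push predictions towards particular organs, in which case pooling patients will not average the errors out of your site frequencies.

Start with the reference tumours, reserving some for confirmation. Build 96-class trinucleotide spectra for rejected, accepted and training calls, matched by diagnosis. Find classes in excess across unrelated cancers, and inspect their surroundings for single-base runs. Delete one candidate at a time, using filter flags to protect real mutations, and rerun the unchanged model. Divide each accuracy gain by the gain from complete filtering. One artefact can account for roughly four-fifths, though evidence for that size is limited. Check yours in the reserved tumours against deleting equally many other rejected calls.

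Next, see which registry assignments change when that artefact alone is removed, since this gives clinicians a concrete explanation. Calculate the final site frequencies from fully filtered calls, because the targeted deletion recovers only part of the loss.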